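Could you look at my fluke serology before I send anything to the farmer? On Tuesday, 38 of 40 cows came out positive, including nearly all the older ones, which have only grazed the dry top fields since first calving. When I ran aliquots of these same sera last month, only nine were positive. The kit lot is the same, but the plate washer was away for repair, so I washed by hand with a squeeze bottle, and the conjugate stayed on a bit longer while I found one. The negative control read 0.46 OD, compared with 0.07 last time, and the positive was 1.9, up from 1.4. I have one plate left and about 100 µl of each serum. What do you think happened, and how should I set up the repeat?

This is almost certainly high background from the hand wash leaving conjugate behind, made worse by the longer incubation. Both controls rose by 0.4 to 0.5 OD, and uneven background on that scale can easily push negatives over the cutoff. Treat Tuesday's plate as invalid and don't report it. Contaminated substrate or badly made wash buffer is less likely.

For the repeat, I'd do the following:

1. Use the repaired washer or borrow one if you can. Otherwise, use a multichannel with 300 µl per well for the kit's number of washes, allowing 30 second soaks, emptying fully each time and tapping out on clean towel at the end.
2. Have fresh wash buffer and conjugate ready, check that the substrate is colourless, and time every incubation.
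3. If the plate has removable strips, run one first with controls and two wells without serum. Go on only if the negative is back near 0.07 and the kit's validity criteria are met.
4. Run all 40 sera in duplicate, which leaves eight wells for controls and blanks after the test strip. If your kit uses paired antigen and control wells, run each serum once. Most kits need 10 to 20 µl per well or less, so freeze the remainder.

If the test strip is still high, colour in the wells without serum points to washing, conjugate or substrate. Clean blanks with a high negative suggest a contaminated control or splashing between wells. If you can't clear it, save the plate and send the sera to a diagnostic lab.

I'd expect about the same nine positives, give or take a borderline cow, and you can then report those. If most are still positive with clean controls, get outside confirmation, ideally on fresh bloods. Should the farmer need an answer now, last month's results stand, provided that run passed its controls.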